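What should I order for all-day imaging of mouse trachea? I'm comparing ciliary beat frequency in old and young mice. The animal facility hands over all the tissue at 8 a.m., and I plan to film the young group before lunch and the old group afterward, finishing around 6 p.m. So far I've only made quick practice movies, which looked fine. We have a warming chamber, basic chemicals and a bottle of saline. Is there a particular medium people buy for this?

**Best answer:** You can probably mix it from your shelf. One liter takes 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. Fresh mouse trachea keeps up its beat in that for twelve hours at 37.5 °C, and you needn't add calcium, magnesium, buffer or CO₂. Use it for dissection too, and keep waiting samples out of the fridge.

Skip the plain saline, where beating dies out within hours. Potassium buys you about two good hours, and after that you need the glucose to prevent slowing.

Change your schedule as well. With glucose, frequency creeps up by something like a third, so your old mice could look faster just because they went last. Serum-supplemented medium won't cure this. Film young and old in pairs, matched for time since dissection, and compare within pairs.

The recipe hasn't been widely checked, so do one full-day rehearsal next to L-15 plus 10% fetal bovine serum. Watch pH, viability and bead flow, because a few surviving cells can give a perfectly respectable frequency.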